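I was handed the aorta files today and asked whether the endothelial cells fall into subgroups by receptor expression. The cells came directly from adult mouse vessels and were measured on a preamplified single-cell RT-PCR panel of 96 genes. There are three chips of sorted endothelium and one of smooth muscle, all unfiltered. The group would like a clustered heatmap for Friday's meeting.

A rushed heatmap could present stray muscle cells as a new endothelial subtype. If I tried to prevent that by deleting everything with Myh11, I might have nothing left to cluster, since all the aortic endothelium could carry a trace.

So the muscle chip is my yardstick. I'll take singlets with Gapdh and Hprt, remove Ptprc-positive cells and view Myh11 Ct across both populations. Given a clean gap, I'll cut halfway between their medians. Cdh5-positive cells with weaker or no Myh11 go forward, and any overlap gets flagged.

I also want independent agreement, meaning Gpr116 and Eltd1 generally on, and Lgr6 and Mrgprf low or off. Anything high for both lineages is a suspected doublet.

Then I can cluster, repeating with the cut moved a cycle or two. I won't trust a subgroup that disappears or whose receptors simply follow leftover Myh11. Nor will I call faint Myh11 a mesenchymal transition. Little is established about that signal, and it could just be RNA carried over during isolation.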